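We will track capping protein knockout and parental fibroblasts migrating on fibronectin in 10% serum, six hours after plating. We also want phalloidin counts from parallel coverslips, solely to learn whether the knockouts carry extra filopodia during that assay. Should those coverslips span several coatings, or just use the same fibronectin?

Sampling one environment can mislead when it suppresses a response and the result is then generalised. Suppression is quite likely here. These knockouts make many filopodia on glass or poly-L-lysine, but on fibronectin they gain stress fibers and adhesions instead, probably with a tauter membrane.

Your question, however, is only about what the cells carry while migrating on fibronectin. If the coating prevents extra filopodia, then "no excess" is the true answer, and counts from other surfaces couldn't change it.

Use fibronectin alone. Match the coating, density and serum to the migration assay, fix at six hours, and report the comparison as filopodia per cell under those conditions.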